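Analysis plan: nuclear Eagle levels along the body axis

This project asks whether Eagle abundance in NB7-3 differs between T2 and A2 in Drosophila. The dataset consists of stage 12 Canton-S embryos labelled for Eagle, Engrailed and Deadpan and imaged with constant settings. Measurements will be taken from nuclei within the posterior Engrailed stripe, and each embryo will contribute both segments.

Cell identification will follow the standard map. Matching Eagle-positive cells between thorax and abdomen goes wrong for NB3-3, whose expected thoracic position is held by an extra, Msh-positive neuroblast, provisionally NB3-4. Both of those cells lack Engrailed, so neither can enter our sample, and the existing stains suffice.

Within the stripe, we will distinguish NB7-3 from the more anterolateral NB6-4 as usual, using Deadpan to exclude progeny. We will then measure background-subtracted nuclear Eagle, average the left and right sides, and compare T2 with A2 within each embryo.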